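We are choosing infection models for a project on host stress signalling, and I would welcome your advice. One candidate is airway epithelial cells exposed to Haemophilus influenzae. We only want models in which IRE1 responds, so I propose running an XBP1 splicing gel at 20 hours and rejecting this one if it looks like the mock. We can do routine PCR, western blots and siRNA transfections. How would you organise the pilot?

Add blots for phosphorylated and total IRE1, beginning 1 hour after infection. A late splicing gel alone could make you reject a useful model. With Salmonella in epithelial cells, IRE1 can become phosphorylated early and signal to JNK although XBP1 splicing never measurably climbs. That finding is not consistent across laboratories, and whether Haemophilus does anything similar is something your pilot should check.

Harvest infected and mock wells for both RNA and protein at around 1, 4, 8 and 20 hours, on three independent occasions. Treat additional wells with 2 µg/ml tunicamycin for 6 hours to check the assays. Give every sample one score for splicing and another for the phospho/total ratio.

A clear gain in splicing is good evidence of RNase activity and qualifies the model. A gain in phosphorylation alone calls for IRE1 siRNA, both to authenticate the band and to test an output such as phospho-JNK, because phosphorylation does not itself prove signalling. Set the model aside only if neither score rises despite working controls.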